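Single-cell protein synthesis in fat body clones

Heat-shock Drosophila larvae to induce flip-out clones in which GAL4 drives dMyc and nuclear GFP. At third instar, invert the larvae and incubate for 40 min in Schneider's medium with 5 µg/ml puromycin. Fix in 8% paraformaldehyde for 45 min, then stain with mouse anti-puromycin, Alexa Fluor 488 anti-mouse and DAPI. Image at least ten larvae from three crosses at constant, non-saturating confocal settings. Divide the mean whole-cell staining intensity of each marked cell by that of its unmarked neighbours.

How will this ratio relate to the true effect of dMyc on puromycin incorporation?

The labelling chemistry looks comfortable. Puromycin at 5 µg/ml is about 10 µM, or 10 nmol per millilitre, against very roughly tens of picomoles of ribosomes per larva. The bath is unlikely to run out, and diffusion across a thin sheet of fat body should take minutes or less. Neighbouring cells therefore get similar exposure over 40 minutes.

The difficulty is in separating the signals. GFP and Alexa Fluor 488 are both excited at 488 nm and emit at about 510 and 520 nm, so ordinary confocal filters collect them together. GFP generally retains substantial fluorescence after paraformaldehyde fixation, and 45 minutes at 8% cannot be relied on to destroy it. Indeed, you need it to identify the clones. Each marked cell thus contributes puromycin staining plus GFP, while its neighbours contribute only staining.

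Could nuclear confinement make this negligible? As a rough estimate, a 20 µm nucleus in a 60 µm cell occupies a tenth of the cross-section, and dMyc enlarges nuclei. If nuclear GFP is two to ten times as bright as the neighbours' staining, which is plausible with GAL4, it adds about 0.2 to 1 to the ratio. A cell with no change in incorporation could then read 1.2 to 2, comparable to the effect you are seeking. Constant, non-saturating settings preserve this error faithfully.

Your ratio will overestimate the effect of dMyc on incorporation per unit area, and could exceed one with no real effect. dMyc probably does increase incorporation, but these images cannot tell you by how much. Switch to an Alexa Fluor 568 or 647 secondary and acquire the channels sequentially, checking GFP-only clones and a no-puromycin sample. Masking nuclei would partly rescue existing images, although some nuclear GFP usually remains in the cytoplasm.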